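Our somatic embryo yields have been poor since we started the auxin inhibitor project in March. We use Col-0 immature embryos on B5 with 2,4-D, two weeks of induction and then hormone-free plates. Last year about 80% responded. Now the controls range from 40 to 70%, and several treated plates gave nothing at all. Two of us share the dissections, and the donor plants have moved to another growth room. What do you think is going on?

My best bet is the donor plants' move. Your controls have dropped too, so something beyond the intended treatment has changed, and the blank treated plates may simply be the inhibitor working.

These are the causes I'd consider, in order:

- The new room may be stressing the donors or changing how fast embryos develop. Log temperature at plant height, check for pests and poor seed set, and aim for 20 to 22 °C with steady watering.
- You two may be picking different stages or bruising embryos. Agree on a reference photo of green, late bent-cotyledon embryos, select by appearance rather than silique age, and discard damaged ones.
- If your controls have contained DMSO since March, the solvent could be responsible. Keep it at 0.1% or less and equal across plates.
- The 2,4-D stock or a medium batch may have changed. Make fresh stock, check the pH, and pour controls before handling inhibitor to avoid carryover.

First, sort your existing control results by dissector, date, donor room and medium batch, which may settle it in an hour. Then do one run without inhibitor, with both of you plating from the same pool of siliques onto current medium, current medium with DMSO, and freshly made medium. About 30 embryos per person per condition, over three plates, should reveal large differences.

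A gap between people points to staging or handling, and a gap between media points to solvent or stocks. If everything is low, suspect the donors. Sow some now in the old room or a reliable cabinet so that comparison is ready, using last year's seed if you have it.

Also look at the plates that gave nothing. Healthy callus without embryos fits real inhibition, since embryogenesis needs the explant's own auxin synthesis even on 2,4-D. White, unexpanded explants suggest toxicity, making those zeros inconclusive. If you're using yucasin, it can kill freshly dissected embryos, so give all groups one day on inhibitor-free 2,4-D medium first. Otherwise, or if they still die, lower the dose. I'd resume treatments once controls are back near 80%, with each person dissecting a share of every treatment.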